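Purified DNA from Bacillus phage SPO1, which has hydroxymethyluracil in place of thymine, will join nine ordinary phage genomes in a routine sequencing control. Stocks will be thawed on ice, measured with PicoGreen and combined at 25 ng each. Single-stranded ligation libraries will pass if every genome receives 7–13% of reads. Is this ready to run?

The draft trusts one reporter across different chemical forms, and those that respond weakly will be underestimated. Ovary microscopists meet this pattern when a stain for mature bridges between cells misses young ones.

If PicoGreen under-reads SPO1, we will add too much and might reject good libraries. Qubit appears to under-read T4's glucosylated, hydroxymethylated DNA threefold, probably through dye interference. Ligation gives it roughly two to three and a half times its nominal share, although multiple displacement amplification severely depletes it. Our dye and modification both differ, so check before running.

1. Remove RNA and free nucleotides from every stock.
2. Measure each by absorbance and PicoGreen.
3. Compare SPO1's absorbance-to-dye ratio with the others, without assuming T4's factor.
4. If it is clearly higher, pool by absorbance, and pilot the pass limits.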